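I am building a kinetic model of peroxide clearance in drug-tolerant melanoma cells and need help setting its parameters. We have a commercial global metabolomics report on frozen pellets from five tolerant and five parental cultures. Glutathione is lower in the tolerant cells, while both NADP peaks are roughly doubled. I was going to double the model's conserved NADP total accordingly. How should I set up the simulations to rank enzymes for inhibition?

Measure the NADP total in fresh cultures before fixing that parameter, because your ranking could otherwise rest on an increase that is really a decrease. Generic handling lets these cofactors degrade and interconvert, and lower glutathione could make losses differ between your lines. Two concordant peaks do not exclude this. Too little is known about the error to apply a correction factor.

First see whether precursors and pentose phosphate metabolites contradict the increase. Whatever they show, plate five replicates per line, with extra wells for protein and recovery checks.

Quench immediately after aspiration with cold acetonitrile:methanol:water (40:40:20) containing 0.1 M formic acid. Allow three minutes on ice, then protect NADPH by adding 9 µL of 15% ammonium bicarbonate per 100 µL. Spin cold and quantify each form by freshly calibrated, targeted LC-MS that day. Use separate spikes to check interconversion and confirm that recovery differs between lines by much less than the effect.

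Set the parameter from summed moles per unit protein, converted to concentration, and repeat your enzyme ranking across its confidence interval.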